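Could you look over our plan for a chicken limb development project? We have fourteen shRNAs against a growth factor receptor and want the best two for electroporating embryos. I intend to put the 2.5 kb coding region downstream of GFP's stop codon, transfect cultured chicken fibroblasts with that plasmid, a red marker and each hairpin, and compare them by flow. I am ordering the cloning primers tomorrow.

Order primers for several short inserts. With all 2.5 kb behind GFP, useful hairpins may seem feeble, and those aimed at the far end may lose because of their location.

**Design.** Group your sites into windows of roughly 400–650 bp, omitting untargeted stretches. Position sites toward the start of each window while preserving a few dozen native bases on either side. Try to include one shared site in each overlap.

**Build.** Make one sense-orientation reporter per window, using the same vector and joining directly after the stop codon.

**Measure.** Pair every hairpin with its window and the red marker. Run empty-vector and non-targeting controls for each window. After 48 hours, multiply percent positive by geometric mean fluorescence for each colour. Divide the green-to-red ratio by that window's empty-vector ratio and subtract from one to obtain fractional knockdown.

**Decide.** Look for values above about 0.75 with stable red. Support for this approach comes from limited work in human cells, so compare shared sites and confirm receptor knockdown in chicken tissue.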